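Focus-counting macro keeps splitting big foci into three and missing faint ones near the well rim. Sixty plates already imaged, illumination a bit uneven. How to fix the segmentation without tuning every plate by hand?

Correct the illumination first, then use one set of settings for all sixty plates. Divide each image by a flat-field image, made from blank wells or a heavily smoothed median of many wells. Mask just inside the rim, then subtract background with a rolling ball wider than your largest focus. Set the threshold from each plate's uninfected wells, starting around four standard deviations above background.

The splitting is probably watershed oversegmentation. Blur by about one cell diameter and fill holes, then drop watershed if foci rarely touch. Otherwise, seed it with Find Maxima, raising prominence until big foci get one seed each.

Check against a dozen hand-counted wells, including dim and crowded ones, then lock the settings and save outline overlays. If faint foci still escape, train an ilastik pixel classifier.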